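## A macrophage reporter can also label neutrophils

In larval zebrafish, a common red macrophage reporter also labels some neutrophils. When it is paired with a green neutrophil reporter, expect about one in seven labeled cells at a six-hour tail wound to carry both colors. Counting every red cell therefore overestimates macrophages. Include the neutrophil reporter even if you only want macrophages, and score uniformly double-positive cells as neutrophils.

These cells are not macrophages, and they do not gain their second color by eating other cells. Both colors fill their cytoplasm evenly, and they move like neutrophils. At tail wounds, blocking the chemokine receptors that recruit neutrophils reduces the number of double-positives while sparing macrophages. Why they carry the red label is unknown, but the counting method does not depend on the reason.

## How to count

1. Cross the two reporter lines and select larvae carrying both.
2. Acquire two-channel stacks through the whole tail. Set thresholds and check bleed-through with single-transgenic siblings.
3. Use a consistent region, such as from the end of the caudal vascular loop to the wound edge.
4. Classify cells in individual slices as red-only (R), green-only (G) or double-positive (D). Require both colors to fill the same outline for D. Separate overlapping cells, and keep red cells with only green inclusions in R.
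5. Record the double-positive fraction, D/(R + G + D), in every group. The relative overcount from scoring red alone is D/R.

## How far this holds

This applies to mpeg1:mCherry (gl23) paired with mpx:GFP (i114), after tail transection at three days post-fertilization. Double-positives also occur in the brain and blood-forming tissue, and make up only a few percent of labeled cells on laser-injured hearts. Outside the tail, confirm by timelapse that they are faster, rounder and less meandering than red-only cells before calling them neutrophils.

With the color-swapped pair, mpx:mCherry and mpeg1:GFP, expect only about one labeled tail-wound cell in fifty to carry both colors. This is not a like-for-like comparison of colors, because both transgenic lines also differ. Either line, the fluorescent proteins or their ease of detection could be responsible.

If you need the green channel for something else, first count double-positives in one clutch with your own lines, injury and timepoint. A single reporter is adequate when they are negligible beside the effect you seek in both treated and control groups.

By default, image both reporters, and report macrophages as R and neutrophils as G + D for each larva.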